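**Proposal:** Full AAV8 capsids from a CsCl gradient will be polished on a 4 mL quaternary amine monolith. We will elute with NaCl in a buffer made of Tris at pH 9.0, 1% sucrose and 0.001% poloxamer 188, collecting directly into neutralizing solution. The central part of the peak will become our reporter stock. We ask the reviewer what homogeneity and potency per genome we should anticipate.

**Review:** Alkaline damage is the obvious objection, but immediate neutralization avoids the prolonged exposure that shifts normal capsids. More troubling is that homogeneity will be inferred from where material travels. Distinct forms can arrive together, and the observer then sees only the one intended. A clipped protein secreted by yeast, for instance, can be mistaken for the whole molecule because its sugars hold it back on a gel.

In this preparation, the disguised form is a full capsid whose VP1 N-terminus has moved outside. It accompanies normal particles through CsCl and will largely do so through the proposed gradient. Anticipate a convincing peak whose centre is still mixed, with potency probably a little below what is attainable.

Please revise the buffer to include 10 mM MgCl₂ throughout equilibration, washing and elution, while omitting it from the feed diluent. Although often regarded as a stabilizer, magnesium here determines resolution and brings the exposed particles out as a later peak. Whether the usual 2 mM does so for AAV8 is unknown. Exclude that peak, and reinject each fraction, which should return at its original conductivity. Because evidence for the potency deficit is marginal, promise at most about a 1.2-fold improvement, and measure it across several matched genome doses.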